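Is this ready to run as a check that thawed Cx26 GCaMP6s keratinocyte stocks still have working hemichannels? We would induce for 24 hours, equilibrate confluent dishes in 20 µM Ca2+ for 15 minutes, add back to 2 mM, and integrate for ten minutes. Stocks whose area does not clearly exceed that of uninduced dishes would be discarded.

Your pass mark tests a whole chain of cellular events, under conditions suited to its first link. If those conditions weaken a later link, perfectly good material fails.

Low Ca2+ opens the hemichannels, but most of your area depends on a broad wave following the brief add-back spike, perhaps through release from internal stores. Lose that and you could throw away healthy stocks.

Change the equilibration before running. In the one line for which there is evidence, 20 µM abolishes the wave and 60 µM retains it, so extra opening comes at a heavy cost in sensitivity. Use 60 µM for 15 minutes at room temperature, and test a trusted stock first. It should spike within 20 seconds and peak again at 2–3 minutes. If the second peak is absent, check starting and final Ca2+ before rejecting any stock.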